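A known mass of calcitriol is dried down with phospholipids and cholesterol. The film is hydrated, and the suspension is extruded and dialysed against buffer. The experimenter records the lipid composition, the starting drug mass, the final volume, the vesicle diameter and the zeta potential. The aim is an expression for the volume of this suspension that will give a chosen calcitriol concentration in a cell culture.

Follow the drug through the preparation. Calcitriol weighs about 417 g/mol, so m micrograms supplies 2.4m nanomoles. Drug that the bilayers do not hold can be lost in the extruder or dialysate, leaving a fraction f in V millilitres. Hence the stock concentration is C = 2.4mf/V in µM, and a dose D in culture volume W needs a stock volume of DW/C.

Calculating from input silently sets f to 1. In cholesterol-containing vesicles of either charge, f is roughly 0.02 with saturated DSPC and 0.6 with unsaturated DOPC. Tight chain packing is the likely, though untested, explanation. Dose is overstated by 1/f, or about fiftyfold for DSPC. Choosing DOPC cuts the required volume about thirtyfold, so use it unless rigidity is essential.

Diameter and zeta potential barely change with f and cannot supply it. These planning values rest on limited evidence, so determine each batch's f by reversed-phase chromatography: divide concentration × volume after dialysis by concentration × volume before extrusion. The same ratio for lipid reveals any loss of whole vesicles. Dose using the measured C.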